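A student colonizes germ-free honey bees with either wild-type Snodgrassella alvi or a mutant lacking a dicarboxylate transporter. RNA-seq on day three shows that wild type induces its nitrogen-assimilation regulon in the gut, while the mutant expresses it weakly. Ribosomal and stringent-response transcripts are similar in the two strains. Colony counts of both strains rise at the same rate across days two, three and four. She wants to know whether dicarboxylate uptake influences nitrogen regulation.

**1. When would a weakly expressed regulon say little about its regulator?**

This happens when an uptake mutant becomes quiescent in the host and misses everything that wild type switches on. Normal ribosomal and stringent-response transcripts cannot exclude that state, since they reflect relative abundance rather than synthesis. One would then induce an unrelated reporter in the host, early and at the sequencing time point.

**2. Does that concern apply to these bees?**

No. The mutant is multiplying as fast as wild type through the day of sampling, so it must be making RNA and protein. The student can investigate the regulon directly without building reporter strains.

**3. What should she do next?**

She should confirm several target transcripts by RT-qPCR in independently colonized bees. She should then complement the transporter and, separately, supply a carbon source that the mutant can import, to see whether expression returns. Rescue would implicate nutrient supply. Establishing a specific link would also require altering the candidate regulator in both backgrounds and measuring its targets in culture and in bees.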